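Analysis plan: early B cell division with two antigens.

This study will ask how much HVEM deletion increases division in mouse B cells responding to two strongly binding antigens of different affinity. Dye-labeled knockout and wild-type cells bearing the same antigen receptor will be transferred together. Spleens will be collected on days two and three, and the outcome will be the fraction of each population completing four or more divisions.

Reporting the within-mouse difference as extra knockout division would overstate the gain. By day three, though not day two, wild-type neighbors divide less, which can supply most of the gap even with strongly binding antigens. In chimeras they can also carry an affinity-improving mutation more often.

For every antigen and day, mice will therefore be allocated equally to knockout:reference and wild-type-littermate:reference mixes, matched for reference preparation, allotypes, ratio, dose and immunization.

We will plot four means: knockout (M), its partner (Rm), littermate (W) and its partner (Rw). The primary estimates will be M − W and Rm − Rw. Their difference, the corrected gap, will be secondary because it conceals which population moved. All three will carry confidence intervals, with mouse as replicate and experiment as block.

Attribution solely to the knockout will require an interval for Rm − Rw that excludes a meaningful portion of the gap. Imprecise results will be described only relative to competing wild-type cells. Both primary estimates will be reported for every condition.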